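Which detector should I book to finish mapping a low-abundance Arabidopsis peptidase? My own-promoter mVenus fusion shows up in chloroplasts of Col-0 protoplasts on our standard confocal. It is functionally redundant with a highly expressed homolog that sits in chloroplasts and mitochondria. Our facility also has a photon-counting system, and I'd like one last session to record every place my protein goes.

Whichever you book, bring protoplasts from the homolog's knockout. While a dominant paralog is present, better sensitivity may still miss one of your protein's compartments. Transfect your own-promoter construct into knockout and Col-0 cells side by side, stain mitochondria, and keep acquisition settings equal. Run a strong-promoter fusion in Col-0 too. Mitochondrial labeling in both added samples supports targeting, though the strong promoter alone could mislead. Report each location with its genotype and promoter. Only one paralog pair underpins this advice, so cross-check against wild-type organelle proteomics.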